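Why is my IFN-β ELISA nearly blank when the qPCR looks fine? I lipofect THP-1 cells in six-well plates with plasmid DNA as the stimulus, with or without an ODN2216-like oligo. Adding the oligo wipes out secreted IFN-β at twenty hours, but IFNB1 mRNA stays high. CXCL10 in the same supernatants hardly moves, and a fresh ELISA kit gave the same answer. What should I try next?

Best answer: Measure translation. This kind of DNA can shut down most protein synthesis and lower viability, independently of TLR9. CXCL10 can escape, so its secretion does not show that your cells are well.

1. Compare stimulus plus oligo with stimulus plus an equal mass of a control in which thymines replace the terminal guanines. Include untreated cells and measure viability. Try several batches, since some also lower interferon mRNA and CXCL10.

2. Profile polysomes, which is the key experiment. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient and record absorbance at 254 nm. Polysome loss indicates global shutdown.

3. Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 shifting lighter while CXCL10 shifts heavier indicates selective escape.

4. If you cannot run gradients, give 1 µg/ml puromycin for ten minutes at about six hours, then immunoblot for puromycin against total protein staining. This answers only the global question.

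5. Check alternatives. Look for retained interferon in lysates, with brefeldin A as a positive control. Complex the two DNAs separately to test delivery. Add cycloheximide at several times during stimulation. If both cytokines fall similarly, earlier CXCL10 production is an unlikely explanation.

Unchanged eIF2α and S6 phosphorylation does not exclude shutdown, and plasmid reporters with CXCL10 untranslated regions can miss the escape. In any rescue, measure mRNA and puromycin incorporation, since caspase inhibition can restore secretion just by raising the mRNA.

The direct evidence comes from THP-1 cells. The sensor, the escape mechanism and whether shutdown precedes cell death are unknown. If your translation is normal, investigate secretion, protein stability and assay interference.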